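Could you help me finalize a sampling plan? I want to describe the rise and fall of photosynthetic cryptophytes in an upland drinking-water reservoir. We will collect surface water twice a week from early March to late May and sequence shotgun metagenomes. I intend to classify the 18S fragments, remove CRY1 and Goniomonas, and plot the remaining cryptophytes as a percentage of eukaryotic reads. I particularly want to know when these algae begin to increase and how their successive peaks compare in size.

Plan to draw that curve from cells with visible plastids. Before a reservoir's spring bloom, pigmented cryptophytes can be almost absent while plastid-free cells that bind a cryptophyte probe dominate the surface eukaryotes. Few of those cells are CRY1 at that stage, yet most cryptophyte reads are named Cryptomonas or Teleaulax/Plagioselmis. The plastid-free cells perhaps supply some of these reads, so your filter is no guarantee of a photosynthetic signal. Read percentages also shift with other eukaryotes, and peaks of very different biovolume can look alike.

1. Whenever you take DNA, preserve some of the same water in Lugol's solution and store it in the dark. This is the step you cannot make up later.

2. Settle the samples in counting chambers, then count and measure the plastid-bearing cryptophytes. Multiply cells per milliliter by mean cell volume for each size class, and add the classes to obtain biovolume.

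3. To follow the plastid-free cells as well, fix a second portion with Lugol, formaldehyde and thiosulfate. Collect it on 0.8 µm filters within 24 hours and freeze them at −20 °C.

4. Hybridize those filters by CARD-FISH, using CryptoB for cryptophytes generally and Cry1-652 for CRY1. Record whether each positive cell has a plastid, and report each group as a fraction of DAPI-stained eukaryotes.

5. Choose six to eight dates running from before the bloom until after it. Compare plastid-bearing cell counts with your filtered reads, putting both on a denominator of the same taxa and size range. Disagreement by itself would not show that heterotrophs are responsible.

6. If the two series track each other, use the reads for relative abundance and keep making occasional counts. If they diverge, use the counts throughout.

Since you want the onset and the actual sizes of the peaks, make biovolume your main figure and start filling Lugol bottles on the first March trip.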